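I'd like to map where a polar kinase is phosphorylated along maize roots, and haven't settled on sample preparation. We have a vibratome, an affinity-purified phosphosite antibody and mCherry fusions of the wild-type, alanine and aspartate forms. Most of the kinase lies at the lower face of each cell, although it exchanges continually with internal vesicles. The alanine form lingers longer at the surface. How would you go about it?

You want a snapshot of a state that may last only moments. Fixation shows how many molecules occupy a state at once, so even a heavily used step can be invisible if it is quickly reversed, while the waiting population dominates the picture.

The lingering alanine form suggests that the waiting population is at the cell face, and that phosphorylation goes with release. Simply fixing and sectioning could lead you to label whole root zones as unphosphorylated when the site is turning over rapidly.

A phosphosite antibody can leave the main wild-type pool dark and still detect an internal pool once it is held in place. Transience is the probable reason, though maize needs its own test. Incubate live roots with solvent or brefeldin A, starting at 10 µM for 30 minutes, and check that mCherry accumulates inside in each zone. Then section, stain and score surface and interior separately. Specific internal signal should coincide with mCherry and be absent from treated negatives, ideally including a knockout of all relatives sharing the epitope. Label the map as drug-treated, because trapping might also promote phosphorylation.

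Check the aspartate form on a blot beside wild-type, dephosphorylated and alanine proteins. If the antibody accepts it, you have an epitope that phosphatases cannot strip, which may stain where wild type doesn't. Include those sections in each run to test detection at the cell face.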